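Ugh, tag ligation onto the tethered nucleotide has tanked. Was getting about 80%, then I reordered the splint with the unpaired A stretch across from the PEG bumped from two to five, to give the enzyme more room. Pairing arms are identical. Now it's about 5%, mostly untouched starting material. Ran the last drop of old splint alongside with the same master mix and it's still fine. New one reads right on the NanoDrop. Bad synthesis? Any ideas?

My bet is the five-A design rather than the synthesis. The tethered nucleotide has very little pairing to hold it at the nick, so it relies on the PEG keeping it close. As tend to stack into a stiff rod, which probably holds the junction out of reach. If your PEG is hexaethylene glycol, it typically spans about 19 Å, a match for two unpaired bases. Your side-by-side control clears the enzyme, buffer and other oligos.

Reorder the two-A splint now, adding a two-T version if you still want to optimise. If you ever need a longer stretch, use Ts, which stack weakly and can loop out. To separate the possibilities meanwhile:

- Compare the ordered sequence with the old one, especially the base that pairs with the tethered nucleotide. If that nucleotide is T or U, extra As also let it pair in the wrong position, leaving a gap.
- Run the new splint on a urea gel. A smear or short band points to poor synthesis, which the NanoDrop can't detect, and justifies a replacement.
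- Anneal it with both partners and run a native gel. A full complex that won't ligate supports the geometry explanation, while no complex suggests a sequence or folding problem.

If you need product before the order arrives, try ligase in slight molar excess over substrate overnight at 16 to 20 °C, with the splint near equimolar and ATP at or below 33 µM, though expect only a partial rescue. Rinsing the old tube with a few microlitres of buffer might also recover enough for one small reaction.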